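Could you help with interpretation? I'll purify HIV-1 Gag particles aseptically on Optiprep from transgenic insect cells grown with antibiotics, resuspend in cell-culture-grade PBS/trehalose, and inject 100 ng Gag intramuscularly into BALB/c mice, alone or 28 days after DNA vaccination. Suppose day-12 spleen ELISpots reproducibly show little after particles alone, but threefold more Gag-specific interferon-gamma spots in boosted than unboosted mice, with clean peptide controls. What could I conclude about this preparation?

The informative comparison is between DNA-primed mice with and without the particle boost, assayed at the same time after priming. Particles alone give little, so a threefold rise is more than the sum of two separate responses. It fits recall of primed T cells, which need less antigen and costimulation than naive cells do.

Could something carried through purification, such as endotoxin or insect cell material, explain the rise? Aseptic handling, gradient purification and a clean diluent make substantial endotoxin unlikely, and transgenic cells avoid the baculovirus that accompanies infection-based production. Nonspecific stimulation would also be a poor explanation for extra spots that appear only with Gag peptides twelve days later, while the control wells stay clean.

You can conclude that the preparation delivers immunogenic Gag in vivo. A single 100 ng intramuscular dose primes interferon-gamma responses poorly on its own, but it effectively boosts a DNA-primed, Gag-specific T-cell response, by about threefold in BALB/c mice.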